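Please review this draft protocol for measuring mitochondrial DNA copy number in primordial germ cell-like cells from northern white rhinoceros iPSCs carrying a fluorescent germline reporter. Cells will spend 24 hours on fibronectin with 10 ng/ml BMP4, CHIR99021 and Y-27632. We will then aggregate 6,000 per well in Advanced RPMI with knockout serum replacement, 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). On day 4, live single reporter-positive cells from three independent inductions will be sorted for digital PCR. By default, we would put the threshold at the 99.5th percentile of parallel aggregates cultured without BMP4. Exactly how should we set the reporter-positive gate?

The default gate assumes that aggregates without BMP4 contain no germ cell-like cells, that their background fluorescence matches that of induced aggregates, and that anything brighter is germline. Dead cells and doublets are already excluded, and three inductions address run-to-run variation. Digital PCR will count templates accurately, but only in whichever cells the gate supplies.

The weakest assumption is that the control is negative. Its cells have already received BMP4 and a WNT agonist for 24 hours, and such mesoderm-like cells can produce their own BMPs, which act locally within an aggregate. They then sit in a medium designed to support germ cells. Some could therefore be specified without further BMP4. Whether that happens in this line is unknown, but if just 1% became reporter-positive, the 99.5th percentile would lie near the middle of that positive population. If induced cells were similarly bright, about half would be discarded. Because brighter cells tend to be larger, and larger cells generally contain more mitochondrial DNA, the loss could inflate the very quantity being measured.

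If the control is instead truly negative, the threshold admits about 0.5% of negative cells by construction. That is minor at 20% induction, but approaches a third of the sorted cells at 1%. Parental cells lacking the reporter cannot be contaminated by true positives and, if induced identically, also match the autofluorescence. They cannot establish identity, however, since reporters such as BLIMP1 or OCT4 are also active in endoderm or residual pluripotent cells, respectively.

The default thus carries a real risk of biasing copy number and should be replaced. For each induction, plot the reporter against an empty autofluorescence channel and gate the whole distinct positive population, placing the boundary in the trough and above the 99.9th percentile of identically induced, reporter-free parental cells. Keep the aggregates without BMP4 as a biological comparison only. Before fixing this rule, confirm once that both the dim and bright halves of the gate express SOX17, TFAP2C and NANOS3.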